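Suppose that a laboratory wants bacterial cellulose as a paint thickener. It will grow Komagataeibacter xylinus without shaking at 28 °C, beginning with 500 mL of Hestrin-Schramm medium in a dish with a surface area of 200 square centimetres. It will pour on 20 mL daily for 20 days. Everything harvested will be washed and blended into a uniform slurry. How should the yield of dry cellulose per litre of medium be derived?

Each addition is 20/200 = 0.1 cm deep, enough to submerge the pellicle, so unbonded sheets accumulate. An intact slab would call for stainless steel mesh anchored at the starting surface, with 1 mm apertures, because 2 mm sacrifices more at harvest and 0.18 mm affords no attachment.

Blending, however, pools the sheets, and their dry masses add whether they were bonded or not. Total cellulose is therefore slurry mass S times the dry fraction f of a sample. The medium totals 0.5 + 20 × 0.02 = 0.9 L. Grow without mesh, weigh S in grams, and report Sf/0.9 grams per litre.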